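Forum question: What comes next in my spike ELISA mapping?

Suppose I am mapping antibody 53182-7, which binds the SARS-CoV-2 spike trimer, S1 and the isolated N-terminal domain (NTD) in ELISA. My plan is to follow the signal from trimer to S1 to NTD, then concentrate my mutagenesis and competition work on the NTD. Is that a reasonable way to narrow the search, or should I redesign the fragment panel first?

Your antibody binds both S1 and the NTD inside it, so every step of your narrowing rests on a positive result. Working downward is right here.

The approach gets into trouble when someone uses a blank subunit to dismiss its domains. Certain antibodies bind the trimer and NTD without binding S1, and a search that stopped at S1 would lose them. That behaviour is known only from one pair of commercial fragments. It has no bearing on your choice, because your S1 is positive and you already have the domain result.

I would continue in the usual way.

1. Titrate the antibody against trimer, S1 and NTD at matched molarity in your present format. Include uncoated, blocked wells and an irrelevant antibody of the same isotype, so you have a baseline and know the background.
2. Choose an antibody concentration on the rising part of the curve. Saturated wells can conceal a partial loss of binding.
3. Make single substitutions at exposed NTD positions, and compare each mutant with the unmutated domain at equal loading.
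4. Run a conformation-sensitive control antibody on each mutant. Keep positions where your antibody loses binding and the control retains it, since loss of both may just mean misfolding.
5. Put the informative changes into the soluble trimer and measure binding again. This is the normal confirmation for any site found on a fragment.
6. Test competition on the trimer with mapped NTD antibodies, using an antibody to a distant site as a negative control. This helps distinguish a mutation in the binding site from one acting indirectly.

There is no missing subunit signal to recover, so you have no reason to add formats or rebuild the panel. Go ahead with the NTD, and report the site when the trimer mutants and competition agree.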